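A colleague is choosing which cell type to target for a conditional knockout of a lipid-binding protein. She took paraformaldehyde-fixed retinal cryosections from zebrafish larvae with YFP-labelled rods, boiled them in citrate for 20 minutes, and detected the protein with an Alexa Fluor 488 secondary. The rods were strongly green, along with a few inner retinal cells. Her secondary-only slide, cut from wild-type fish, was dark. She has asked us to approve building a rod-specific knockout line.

The new line should wait, because these images leave rod expression undetermined. Boiling in citrate can quench GFP yet leave YFP bright, and YFP appears in the 488 channel. The reporter could supply all the green in her rods. Her wild-type control had no YFP, so it could not reveal this.

She should repeat the stain with a far-red secondary such as Alexa Fluor 647, keeping YFP as the rod marker. Beside it she needs a no-primary slide from the same reporter line, boiled and imaged identically. Rods become a reasonable knockout target if they show far-red signal that disappears without the primary. The inner retinal cells lack the reporter, so their staining may be real, provided the antibody is validated.

Laboratories report mixed results on reporter survival, so she should also image unstained transgenic sections before and after her boil, at the staining exposure, alongside a boiled non-transgenic sibling. Only a fall to the sibling's background would make 488 usable. These few slides could save months spent breeding the wrong fish.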